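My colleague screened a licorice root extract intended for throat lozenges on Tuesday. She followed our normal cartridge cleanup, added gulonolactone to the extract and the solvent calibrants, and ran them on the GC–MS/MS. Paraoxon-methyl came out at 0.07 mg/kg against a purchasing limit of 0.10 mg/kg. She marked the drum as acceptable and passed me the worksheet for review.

Adding protectant to every vial is supposed to equalise response, but together with herbal matrix it may suppress paraoxon-methyl and fenchlorphos oxon, even as other pesticides improve. Readings can be halved, so this drum might contain 0.14 mg/kg and should be quarantined.

The effect is unconfirmed in licorice. She should spike cleaned extract, subtract its unspiked response and divide by an equivalent solvent standard's response, both with and without gulonolactone. If the ratio is low, she should remeasure by standard addition or without protectant, confirming 70–120% recovery of an independent pre-extraction spike at the limit.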